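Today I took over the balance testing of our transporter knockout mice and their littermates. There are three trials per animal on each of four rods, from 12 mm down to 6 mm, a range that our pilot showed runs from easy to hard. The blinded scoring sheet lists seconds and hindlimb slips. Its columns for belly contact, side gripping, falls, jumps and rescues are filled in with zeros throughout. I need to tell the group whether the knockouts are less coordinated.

A crossing time says how fast a mouse travelled, whichever way it moved. That matters when impaired animals crawl at roughly walking pace, or when failed attempts vanish from the average, so I need to know whether each trial was a walk, crawl or failure. Those columns of zeros tell me that every mouse walked every time. I can take the seconds and slips at face value without rescoring anything.

I will average each measure within mouse and rod, then compare genotypes with the animal as the unit. With four rods, my threshold for each measure is 0.0125. I will show confidence intervals and look at body weights too.

Labs disagree about which beam best exposes a mild deficit, so I will inspect our whole range, including the intermediate rods and the thinnest. If the knockouts are slower or slip more, I will report that and suggest a separate gait task for confirmation. If neither differs, I will tell the group that we detected no impairment on these beams.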